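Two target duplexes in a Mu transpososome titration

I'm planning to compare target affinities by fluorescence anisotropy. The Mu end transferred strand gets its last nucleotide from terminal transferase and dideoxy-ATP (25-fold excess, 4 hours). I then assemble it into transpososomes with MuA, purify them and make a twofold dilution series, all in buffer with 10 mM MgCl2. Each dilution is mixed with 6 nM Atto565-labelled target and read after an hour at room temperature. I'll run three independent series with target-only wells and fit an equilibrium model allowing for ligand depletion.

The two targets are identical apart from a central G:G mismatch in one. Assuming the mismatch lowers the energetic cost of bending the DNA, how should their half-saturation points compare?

Let's follow the Mu end first. Terminal transferase adds one dideoxy-A and stops, leaving no 3′ hydroxyl. Could magnesium still let the complex join or nick the target? Joining needs that very hydroxyl, so blocked ends cannot do it. Any unextended strands could survive purification, but they stop a nucleotide short, with their hydroxyl misplaced for catalysis. With excess nucleotide and four hours, we expect only a small, poorly reactive minority. Water could in principle attack the target, but it would have to nick a substantial fraction within an hour to distort our curves, which is unlikely.

Now we follow the labelled target. It stays free or binds a much larger complex, tumbles more slowly and raises the anisotropy. Binding removes free transpososome, so half-saturation falls at Kd plus 3 nM of binding-competent complex. Our depletion model handles that, although a Kd far below 6 nM would be only an upper bound. Any inactive complexes would shift both titrations alike.

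We therefore expect the G:G duplex to reach half-saturation at a lower transpososome concentration, because less binding energy is spent on bending it. Each 1.4 kcal/mol saved gives roughly a tenfold lower Kd, with the raw midpoints differing somewhat less because of depletion.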